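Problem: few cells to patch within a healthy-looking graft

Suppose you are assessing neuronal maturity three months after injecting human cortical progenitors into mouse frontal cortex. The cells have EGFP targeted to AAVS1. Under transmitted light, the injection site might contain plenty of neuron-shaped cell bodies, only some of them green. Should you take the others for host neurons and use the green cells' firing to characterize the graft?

Do not assign species by fluorescence. Some human neurons in these grafts have faint or undetectable EGFP despite the knock-in, and green-guided recording leaves them out. This rests on visual assessment of stained tissue rather than counts.

To identify the cells, block fixed 18 µm sections in 10% goat serum, 0.5% BSA and 0.3% Triton. Incubate with STEM121 and MAP2 antibodies overnight at 4 °C, followed by non-green secondaries for 1 hour at room temperature. A cell positive for both is a human neuron, however weak its EGFP. MAP2 does not tell you whether it is functionally mature.

At the rig, where this stain cannot help you aim, add Alexa Fluor 594 to the internal solution. Fix the slice afterward and confirm that each filled cell is STEM121-positive.

Whether the dark neurons are as mature as the green ones is unsettled. Continue recording from green cells, use the double stain to define the graft's neuronal population, and word your maturity conclusions as applying to EGFP-positive neurons.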